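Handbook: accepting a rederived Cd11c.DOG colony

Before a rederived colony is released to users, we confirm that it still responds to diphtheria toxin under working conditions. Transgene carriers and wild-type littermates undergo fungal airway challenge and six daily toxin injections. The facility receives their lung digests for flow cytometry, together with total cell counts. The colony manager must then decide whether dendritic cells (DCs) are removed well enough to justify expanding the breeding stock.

Judge the colony on resolved conventional DC subsets.

1. Count XCR1+ DCs and CD26-high Mgl2+ DCs, because their loss shows effective depletion.
2. Calculate 1 − (mean carrier count / mean littermate count) for each, since proportions shift when other cells expand.
3. Count CD26-low CD64+ inflammatory DCs separately. They can overshoot controls and conceal the entire conventional loss.
4. Never reject a colony for unchanged MHCII+CD11c+ or CD11b+ totals alone, because both include those cells.
5. Compare gains with losses locally, as this offset is known from just one model.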